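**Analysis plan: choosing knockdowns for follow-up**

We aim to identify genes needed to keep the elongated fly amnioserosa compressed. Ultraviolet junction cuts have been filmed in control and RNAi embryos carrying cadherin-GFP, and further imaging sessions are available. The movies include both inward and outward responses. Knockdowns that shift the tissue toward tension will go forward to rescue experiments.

The usual approach ranks genotypes by their share of outward responses, but this can confuse force with nuclear damage. Amnioserosa nuclei often underlie junctions, and hitting them correlates with outward movement. A knockdown that merely repositions nuclei could top the ranking.

Existing outward cases will therefore be listed as possibly artefactual, and ranking will use new recordings that include histone-RFP. A stack taken just before each shot will identify a site with no nucleus from any cell beneath it, with the margin set by pilot damage. An assessor blind to direction and genotype will score hits from a second stack taken afterwards.

The primary outcome will be each embryo's fraction of displacement vectors pointing toward the cut at five seconds, using only cuts that spared nuclei. Hits will be reported separately by genotype.

Since the mechanism and frequency of the effect are not established, we will also compare deliberate cuts over and away from nuclei. A knockdown will advance only if its outward shift remains when nuclei are undamaged.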